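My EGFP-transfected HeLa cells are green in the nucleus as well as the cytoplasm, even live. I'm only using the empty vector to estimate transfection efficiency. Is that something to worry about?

No, that's exactly what empty-vector EGFP should look like. At about 27 kDa and with no targeting signal, it diffuses through nuclear pores and fills both compartments. The nucleus often looks slightly brighter, with darker nucleoli.

Go ahead and count at 24 to 48 hours, scoring any cell above background as positive. Use untransfected cells to set the threshold, and add Hoechst 33342 at about 1 µg/ml for 10 to 15 minutes to get the total. A few hundred cells across several fields is plenty, or use flow cytometry if it's handy.

Choose fields in the Hoechst channel so you aren't drawn to bright patches, and bear in mind that a larger experimental plasmid may transfect somewhat less efficiently.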